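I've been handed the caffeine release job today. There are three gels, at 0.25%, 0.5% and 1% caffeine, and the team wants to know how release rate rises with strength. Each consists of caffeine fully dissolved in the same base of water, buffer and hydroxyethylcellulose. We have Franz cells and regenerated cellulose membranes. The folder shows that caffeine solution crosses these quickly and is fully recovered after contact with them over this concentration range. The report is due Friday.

My first question is whether the solution checks are enough to justify this membrane. They wouldn't be if I were ranking vesicles of differing lipid content around a poorly soluble drug. Vesicles can associate with a membrane and hold drug back by an amount that depends on the recipe, which a solution never reveals. That would call for comparing rates, lags and retained drug on several materials with every formulation.

But these gels contain dissolved caffeine in one shared aqueous base. There is no lipid carrier to deposit, and the membrane meets the same excipients every time. Only the caffeine concentration changes, and the recovery check already covers that range. I'll use the regenerated cellulose and run the ordinary test.

1. I'll soak the membranes in degassed receptor buffer, mount them without bubbles and bring the stirred cells to 32 °C. I'll confirm that the whole dose would leave the receptor well below saturation.

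2. I'll load six cells per strength with equal, generous amounts of gel, cover the donors and spread the strengths across runs.

3. I'll sample at 0.5, 1, 2, 3, 4 and 6 hours, replacing each withdrawal with warm buffer, and assay against caffeine standards.

4. I'll work out cumulative release as Q = (CV + vS)/A. Here C is the latest concentration, V the receptor volume, v the withdrawal volume, S the total of the previous concentrations and A the opening's area.

5. I'll fit Q against the square root of time for each cell, leaving out late points if depletion bends the curve.

6. I'll report the mean slope and its confidence interval at each strength.

For a fully dissolved drug in an unchanged base, I expect slope to be roughly proportional to concentration. Plotting one against the other will answer the team's question, so I can book the cells for tomorrow.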